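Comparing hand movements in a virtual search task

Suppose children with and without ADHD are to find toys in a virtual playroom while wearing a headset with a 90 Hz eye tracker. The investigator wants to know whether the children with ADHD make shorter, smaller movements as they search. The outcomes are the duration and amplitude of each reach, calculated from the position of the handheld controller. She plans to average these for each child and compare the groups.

The planned comparison is appropriate. Gaze loss matters when saccades are the outcome and one group loses more eye-tracking samples than the other. In that case, even slight loss can leave a difference inconclusive after adjustment, so fits with and without percent invalid samples are both reported.

Here, duration and amplitude come from the controller. Gaps in the gaze record cannot distort them, and adjusting for those gaps could remove a real difference in movement. Compare the children's means as planned, and report each unadjusted group difference with its confidence interval.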